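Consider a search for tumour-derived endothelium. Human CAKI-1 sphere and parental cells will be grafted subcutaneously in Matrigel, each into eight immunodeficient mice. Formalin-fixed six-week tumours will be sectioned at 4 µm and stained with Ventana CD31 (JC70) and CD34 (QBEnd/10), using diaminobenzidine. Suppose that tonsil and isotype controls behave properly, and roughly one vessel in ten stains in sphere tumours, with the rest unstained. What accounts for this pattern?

Let's start with who can build vessels in this graft. The tumour cells are human, while the vessels growing in from the surrounding tissue are mouse. JC70 and QBEnd/10 recognise human CD31 and CD34 and do not appreciably stain the mouse proteins in routine sections. We therefore expect host vessels to stay blank, and the tonsil tells us that the staining itself works.

Could the brown vessels be background? Both antibodies are mouse monoclonals, so the detection reagent might pick up mouse immunoglobulin in vessels, and red cells can contribute peroxidase activity. To explain our result, either would have to outline a tenth of the vessels convincingly. It would then also appear on the isotype-stained tumour sections, which are clean, so we can set that aside.

Could we be counting marker-positive tumour cells that merely sit beside a vessel? That might explain an occasional profile, but it is a poor explanation for thin cells lining a lumen and staining for both markers, especially if that lumen holds red cells. Even then the cells would be human, because Matrigel is an acellular mouse product and CAKI-1 is our only source of human cells.

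We can therefore read this as a mostly host-derived vasculature with a tumour-derived minority. The unstained nine in ten are mouse vessels that these antibodies cannot see, and the stained one in ten are lined, at least partly, by CAKI-1-derived cells expressing endothelial markers. Co-staining with a human nuclear marker and mouse-specific CD31 would show whether those vessels are wholly human or mosaic, and the parental tumours will tell us whether sphere culture enriches this ability.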